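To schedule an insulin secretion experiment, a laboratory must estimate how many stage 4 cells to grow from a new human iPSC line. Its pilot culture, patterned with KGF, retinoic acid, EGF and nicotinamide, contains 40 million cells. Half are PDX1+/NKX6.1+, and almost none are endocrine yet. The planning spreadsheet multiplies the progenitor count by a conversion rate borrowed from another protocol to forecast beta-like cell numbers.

Write the forecast as Y = P × e, where P counts double-positive cells and e is the beta-like output per progenitor. Borrowing e assumes that matching markers mean matching cells. However, progenitors formed with no BMP antagonist can also express an intestinal program, and e can then approach zero, however few cells have differentiated prematurely.

P therefore needs a companion measurement taken within those same cells. Label CDX2 alongside PDX1 and NKX6.1, define background with definitive endoderm, and obtain:

q = triple-positive cells / P.

If q were 0.75, only 5 million of the pilot's 20 million progenitors would lack CDX2. That would be reason to test continuous Noggin, at 50 ng/mL through stages 2–4, checking that P is maintained.

Still, e cannot be calculated from q. Restricting BMP inhibition to 100 nM LDN193189 in stage 2 can bring CDX2 down while leaving conversion unimproved, whereas sustained Noggin can improve both. These relationships rest on little data. Measure e directly by inducing original and modified cultures side by side and dividing the resulting C-peptide+/NKX6.1+ count by the starting P.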